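Dear colleague,

Rapid Raman testing is supposed to identify drug-susceptible bacteria from the light that individual cells scatter. Near the inhibitory dose, however, some cells show no response and the responders move in opposing directions. Average them and you may wrongly report resistance. A quiet aggregate says little about its members, which brings me to your proposal.

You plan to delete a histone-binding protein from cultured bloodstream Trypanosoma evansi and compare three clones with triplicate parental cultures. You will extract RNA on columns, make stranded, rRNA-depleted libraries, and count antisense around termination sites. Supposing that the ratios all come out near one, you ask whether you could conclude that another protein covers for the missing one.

Your counts are aggregates too, in which an unresponsive majority can drown a responsive minority. Polyadenylated antisense may be your reacting cells, and other antisense your indifferent ones. You might then invoke redundancy to explain a defect you had merely missed. Since ordinary reads don't reveal which transcripts had tails, you must separate them at the bench.

I can only suspect this in your organism. In T. brucei, though, depletion detects the broad rise following histone H4v loss but misses the peaks that poly(A) selection finds following loss of the DNA base J, probably because its baseline antisense is 10–100 times higher. Please make stranded oligo(dT) libraries from the same six samples, and compare mutant with parent within each preparation before proposing redundancy.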